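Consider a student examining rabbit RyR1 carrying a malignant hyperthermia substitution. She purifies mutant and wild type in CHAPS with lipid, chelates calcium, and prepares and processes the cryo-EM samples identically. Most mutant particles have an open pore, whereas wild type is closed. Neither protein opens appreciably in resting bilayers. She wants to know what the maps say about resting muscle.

Such data can arise when the preparation favors opening just enough to overcome a mutant's weakened closed state. Wild type resists, so its closure does not prove the conditions neutral. The student should record both channels with 2 mM ATP at 40 nM free calcium, exposing differences that resting traces hide. If stimulated activity ranks like the open fractions of her matched samples, the maps support sensitization. They do not give open probabilities in muscle. Detergent is the probable activator, but evidence is limited, so each mutation needs this check.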